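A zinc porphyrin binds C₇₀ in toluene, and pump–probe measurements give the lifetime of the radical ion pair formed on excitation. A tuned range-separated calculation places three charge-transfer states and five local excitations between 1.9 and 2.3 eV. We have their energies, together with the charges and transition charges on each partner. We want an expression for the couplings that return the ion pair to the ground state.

Use multistate fragment charge difference, treating the ground state together with all eight excited states. The reason lies in how the output arises.

Localized states have a Hamiltonian H and a donor-minus-acceptor charge matrix Q, ideally diagonal with entries 0 (neutral) or ±2 (charge transfer). The program returns mixtures of them, defined by a rotation U:

E = UᵀHU and Δq = UᵀQU.

Hence Δq₁₂ = Σₖ Uₖ₁QₖₖUₖ₂ depends on mixing throughout the set. Assuming only two states gives

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

The gap therefore multiplies any contamination. With ΔE = 2 eV and a denominator of 2, a stray 0.03 e produces 30 meV. Even fairly pure states can have recombination couplings inflated 30- to 100-fold, whereas separation couplings move about threefold at most, either way.

To undo U, diagonalize the full Δq and transform E into its eigenbasis. Charge cannot distinguish states within the neutral or charge-transfer block, so rediagonalize the Hamiltonian inside each. The interblock elements are the couplings.

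Findings vary between laboratories, so add states until your values converge, then check them against the pairwise ones.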